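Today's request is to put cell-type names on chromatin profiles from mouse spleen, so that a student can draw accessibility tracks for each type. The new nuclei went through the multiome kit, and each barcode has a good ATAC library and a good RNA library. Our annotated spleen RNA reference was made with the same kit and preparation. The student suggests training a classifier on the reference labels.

Every chromatin profile here comes with RNA from the same nucleus. That means I can predict identities from expression and carry them to ATAC by barcode.

I would be wary of label training if I had to align unpaired RNA and ATAC in a joint embedding. There, an added RNA classifier usually fails to help and can hurt, especially in GLUE, so I would integrate without labels and use nearest neighbors afterward. In this job, the classifier is trained on RNA and applied to RNA from the same protocol. There is no alignment between modalities for it to damage.

The student's suggestion is right. I will normalize both expression matrices identically, select variable genes in the training data and fit a multinomial logistic regression with cross-entropy loss. I will check per-type recall on held-out reference mice, predict the new nuclei, and inspect markers and low-confidence calls for doublets or missing populations. Then I will join the labels to the ATAC barcodes and pool fragments by type for the tracks.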